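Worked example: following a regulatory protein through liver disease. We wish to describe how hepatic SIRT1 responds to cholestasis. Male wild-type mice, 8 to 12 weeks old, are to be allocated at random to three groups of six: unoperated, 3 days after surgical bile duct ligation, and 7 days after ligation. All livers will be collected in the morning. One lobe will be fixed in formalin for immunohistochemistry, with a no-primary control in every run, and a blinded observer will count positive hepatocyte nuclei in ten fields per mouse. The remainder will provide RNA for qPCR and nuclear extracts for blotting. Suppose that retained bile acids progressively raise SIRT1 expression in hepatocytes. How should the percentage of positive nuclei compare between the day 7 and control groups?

Let's start with what we are counting. A nucleus scores positive when its SIRT1 staining crosses a visible threshold. SIRT1 is largely nuclear in hepatocytes, so if retained bile acids keep raising its expression, we should push more nuclei over that threshold as the days pass.

Our controls have had no operation, so we should ask whether anaesthesia and laparotomy could shift SIRT1 on their own. Inflammation and reduced feeding can both affect it. However, the response to the operation itself is strongest in the first day or two and should have largely subsided by day 7, while the obstruction persists. To overturn our prediction, a lingering surgical effect would have to suppress SIRT1 enough to cancel a week of induction, which is unlikely. Sham surgery would help us attribute a rise to obstruction, especially at day 3, but its absence doesn't change the expected direction.

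Next, could we run out of room on the scale? If nearly every control nucleus already scored positive, extra protein would darken the nuclei without increasing their number. Normal hepatocytes do contain SIRT1, but an ordinarily titrated stain should leave a spread of weak and subthreshold nuclei. We also have the nuclear blot to reveal any increase that the count compresses.

Finally, ligated livers contain bile pigment and necrotic patches that can look brown or stain nonspecifically. To mislead us, these would have to mimic intact hepatocyte nuclei across many fields. Pigment is mostly cytoplasmic or canalicular and will appear in our no-primary sections, so scoring viable tissue keeps this error small.

We should therefore expect a higher percentage of SIRT1-positive hepatocyte nuclei at day 7 than in the unoperated controls, with day 3 probably in between. The nuclear blot should move in the same direction, although its fold change need not match the count.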